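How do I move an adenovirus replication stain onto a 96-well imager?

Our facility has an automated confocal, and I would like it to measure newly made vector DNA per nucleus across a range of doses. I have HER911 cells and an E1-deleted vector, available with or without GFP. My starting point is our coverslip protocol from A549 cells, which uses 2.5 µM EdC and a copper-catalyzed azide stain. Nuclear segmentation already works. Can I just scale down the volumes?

The plate format is fine, but the change of cells will break your stain. In HER911, as in HEK293, adenoviral DNA replicates without picking up useful amounts of EdC. Your imager would report values near background at every dose. Longer exposures and fresh catalyst cannot recover a label that is absent from the DNA.

You need to replace both reagents. Feed the cells 5-vinyl-2′-deoxyuridine (VdU), then stain with acridine orange–6-methyl-tetrazine (AO-6MT), which needs no copper. Don't substitute a standard tetrazine fluorophore. Detection relies on the large gain in reaction speed that comes from acridine orange slipping between the bases.

Pick the vector without GFP, since GFP and acridine orange overlap spectrally. If you must keep GFP, measure its contribution in wells without probe.

Make your first plate a pilot. Infect the cells and give a VdU series ending at 50 µM, the usual dose, between hours 16 and 20. Leave some infected wells without VdU, and keep parallel cultures to compare infectious yield with and without the analog.

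At hour 20, give the wells 15 minutes in 3% paraformaldehyde, 10 minutes in 25 mM ammonium chloride, and 5 minutes in 0.5% Triton X-100. Immunostain the viral DNA-binding protein (DBP) with a far-red secondary. Finish with freshly prepared 50 µM AO-6MT in PBS for 4 hours at 37°C, including the wells that had no VdU.

Have the software find compartments in the DBP channel and measure probe intensity inside them. A working stain follows DBP and rises above the no-VdU wells. Empty DBP masks alongside a bright positive control point to an incorporation problem.

Even if your instrument has an incubator, collect kinetics from fixed plates, because extended probe treatment halts replication in live cells containing VdU.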